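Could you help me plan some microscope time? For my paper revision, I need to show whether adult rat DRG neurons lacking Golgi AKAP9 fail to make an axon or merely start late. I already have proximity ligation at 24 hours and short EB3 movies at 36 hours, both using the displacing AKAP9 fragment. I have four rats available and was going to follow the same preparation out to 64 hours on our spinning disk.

Your existing data can stay, but the long run needs CRISPR knockout. Prolonged fragment expression makes neurons die, so you could not tell a lasting block from failing health. Knockout takes effect soon enough to cover your window.

1. Before plating, nucleofect each rat's cells with membrane GFP and BFP-tagged Cas9 targeting AKAP9, at 0.5–1 µg apiece and 2 µg at most. Refresh the medium after two hours. Budget about one rat per reaction, including non-targeting controls, so you may need more animals.
2. Stain sister dishes for AKAP9 and GM130 at 48 hours, since depletion has only been lightly documented. Check γ-tubulin recruitment by proximity ligation against time-matched controls.
3. Capture frames every 10–20 minutes between 24 and 64 hours, using 20–50 ms exposures.
4. With labels hidden, calculate each animal's fraction of viable, initially axonless neurons that produce a sustained axon. Tally deaths separately and confirm comparable survival.

You can then claim a block lasting through 64 hours if you see one, with your fragment results tying it to the Golgi.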